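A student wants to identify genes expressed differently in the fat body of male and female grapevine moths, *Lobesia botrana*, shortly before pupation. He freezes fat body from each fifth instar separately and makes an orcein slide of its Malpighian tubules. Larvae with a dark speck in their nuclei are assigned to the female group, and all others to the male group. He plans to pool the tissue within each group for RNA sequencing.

**1. What would a rushed analysis get wrong?**

It could understate sex differences and report female-specific transcripts in males, because the "male" pools may contain females. The speck is condensed W chromatin. Although plain in third-instar females of this moth, it is often tiny or lacking in their large fifth-instar nuclei, even with excellent staining.

**2. How should he assign the animals?**

He should identify testes or ovaries as he removes the fat body, and pool only afterwards. Younger larvae are easier to sex from slides, but they would not answer a question about expression before pupation. To learn how many females the slides miss, which is not established, he can score gonad-confirmed fifth-instar females blind.

**3. Can he use the tissue already frozen?**

Samples from larvae with a consistent speck, even a small one, count as female. The rest are undetermined and must stay out of the male pools. Searching smaller nuclei might identify more females, but that approach is untested and cannot confirm a male. He should collect both sexes afresh, together, and verify their gonads.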